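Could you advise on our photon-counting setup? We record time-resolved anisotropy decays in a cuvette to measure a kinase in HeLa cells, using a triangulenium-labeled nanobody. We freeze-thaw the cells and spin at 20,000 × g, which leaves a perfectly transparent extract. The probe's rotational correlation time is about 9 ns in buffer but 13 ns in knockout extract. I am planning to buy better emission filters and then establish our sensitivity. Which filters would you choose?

Hold off on filters and treat the extract with a Benzonase-type nuclease. Soluble DNA and RNA survive your spin and can slow rotation, which time-resolved detection also registers. Lyse with 5 mM MgCl2 and no EDTA, digest for 90 minutes at 37 °C, then spin. Compare knockout extract incubated with and without enzyme, raising the dose until the correlation time stops falling. This tests the effect, although it won't prove that viscosity is responsible. Check by immunoblot that the kinase survives treatment. Then investigate any remaining optical background and establish sensitivity using digested blanks.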